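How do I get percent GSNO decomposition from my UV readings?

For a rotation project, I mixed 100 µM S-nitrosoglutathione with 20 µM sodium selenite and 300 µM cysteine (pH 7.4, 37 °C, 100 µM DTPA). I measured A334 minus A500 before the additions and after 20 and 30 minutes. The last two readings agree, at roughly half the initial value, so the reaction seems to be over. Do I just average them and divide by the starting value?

**Best answer:** Those readings cannot give percent decomposition. Your GSNO was probably gone within about five minutes. Selenite and thiol then generate broadly absorbing products, whose steady signal mimics leftover GSNO despite your A500 correction.

Repeat the run, taking a spectrum every 30 seconds. Find the lowest A334 − A500 and report (A_start − A_min)/A_start with its time, as a lower bound if the trace turns upward. Check that the 334 nm band has vanished at that point. A rise in raw A480 will show the products arriving.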